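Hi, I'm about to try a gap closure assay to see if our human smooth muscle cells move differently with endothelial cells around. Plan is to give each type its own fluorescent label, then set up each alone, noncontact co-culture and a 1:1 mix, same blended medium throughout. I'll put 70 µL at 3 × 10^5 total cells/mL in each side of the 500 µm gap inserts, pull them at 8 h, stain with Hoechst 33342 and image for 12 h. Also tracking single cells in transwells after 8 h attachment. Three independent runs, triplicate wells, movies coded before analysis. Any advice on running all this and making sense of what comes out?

These inserts release two confluent sheets into a clean gap, and over 12 h closure mostly reflects migration. You're seeding 21,000 cells per chamber, or roughly 95,000/cm² in a standard insert, which should give confluence by 8 h. Crowding does affect speed, but your total density is matched and every condition starts confluent, so one density gives a fair comparison.

I'd go ahead as planned. Check that the sheets are intact, lift the inserts straight up and rinse gently. Keep Hoechst and violet or UV exposure low, and image about every 10 to 15 minutes at 37 °C with CO₂. Measure each well's starting gap, and use the labels to score smooth muscle front advance, speed and directionality separately, since endothelial cells will also fill the mixed gap. Average the triplicates and compare conditions within runs, with n = 3.

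A change in noncontact co-culture points to soluble signals, while one seen only in the mix suggests contact or short-range effects. The transwell tracks will show whether individual cells respond too.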